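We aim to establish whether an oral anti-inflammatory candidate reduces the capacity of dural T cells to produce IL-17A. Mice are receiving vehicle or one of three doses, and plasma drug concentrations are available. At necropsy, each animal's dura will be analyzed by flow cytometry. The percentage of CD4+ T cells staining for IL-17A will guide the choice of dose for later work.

All duras will be stimulated as intact tissue and dissociated only afterwards. The standard sequence, with digestion first, is reported to give substantially lower viability in this tissue. Sparse surviving cells could obscure a dose response, and preferential loss of cytokine producers could be mistaken for suppression.

Each dura will receive 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A in HEPES-buffered RPMI with 10% serum for four hours at 37°C. A 30-minute treatment at 37°C with collagenase D (2.5 mg/mL) and DNase I (125 µg/mL) will then free the cells for filtering and staining.

We will plot each animal's positive fraction, p, against dose, with a counting error of √(p(1−p)/n), where n is its number of live CD4+ T cells.

Because the gain in viability has been noted in only one laboratory and was not quantified, a small pilot will test the two sequences on matched untreated duras. Absolute live counts, viability and signal above a brefeldin-only intact control will be reviewed before the procedure is finalized.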